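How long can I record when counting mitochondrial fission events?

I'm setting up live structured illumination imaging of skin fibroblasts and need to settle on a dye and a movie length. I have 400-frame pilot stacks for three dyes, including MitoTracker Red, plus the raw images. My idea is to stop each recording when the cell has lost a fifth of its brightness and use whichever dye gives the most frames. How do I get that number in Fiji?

Base the cutoff on brightness inside mitochondria. Illumination injures them, and escaping dye can collect in the endoplasmic reticulum (ER), where it still fluoresces. A cell can therefore stay bright long after fission becomes hard to score, and your rule could select the leakiest dye. Background subtraction won't fix that.

1. Check that the pilots had matching illumination and starting brightness. If reconstruction rescales frames, take intensities from averaged raw images.
2. Draw one fixed outline per cell and a nearby empty region.
3. Duplicate the stack, smooth lightly, and apply Otsu thresholding recalculated for every frame, using the same rule for all dyes. This step matters most, because mitochondria move and a fixed threshold hides loss by dropping dim pixels.
4. Look at early, middle and late masks. If they miss faint mitochondria or include ER, stop the curve there or segment an independent mitochondrial marker.
5. From unsmoothed data, obtain means for the mask (M), cell (C), cytoplasm outside a slightly dilated mask (O), and background (B).
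6. Plot [M(n) − B(n)]/[M(1) − B(1)] against frame n, alongside the equivalent for C. Note when M's curve reaches 0.8 and where it finishes.
7. Plot (O − B)/(M − B). An increase suggests redistribution, as does early brightening or C's curve lying above M's. Confirm with line profiles in cells expressing an ER marker.
8. Measure mitochondrial full width at half maximum in the reconstructions, noting when it reaches 125% of baseline.

Since light damage can itself alter fission, I would stop before either 20% mitochondrial signal loss or that swelling limit, and choose the dye with the longest clean window. The mask recipe and ratio aren't validated standards, so nudge the threshold and see whether your choice holds.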